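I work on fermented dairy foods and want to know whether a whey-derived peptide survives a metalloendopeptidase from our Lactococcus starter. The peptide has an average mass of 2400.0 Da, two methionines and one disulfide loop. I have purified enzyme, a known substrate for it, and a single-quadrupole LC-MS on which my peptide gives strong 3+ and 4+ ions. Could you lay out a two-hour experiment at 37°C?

Count every full-length form, including oxidized ones. Methionine oxidation can affect close to half of a peptide over this period, so following only the original mass could make a resistant peptide look digested. The evidence on its cause is thin, and it may vary with the enzyme preparation. Measure it in each aliquot instead of subtracting a no-enzyme control.

1. Put a stable internal standard, such as N,N-dimethylbenzamide, in the reaction. Withdraw time zero before adding enzyme, then sample at intervals. Quench every aliquot with an equal volume of 0.5 M EDTA. Digest your known substrate in parallel.

2. Scan the first and last samples over m/z 300–1200, looking for fragments and oxidized full-length peptide.

3. Monitor each full-length form found at m/z = (2400.0 + 15.999n + 1.007z)/z, where n counts added oxygens and z is the charge. For n = 0, 1 and 2, use 801.0, 806.3 and 811.7 at 3+, and 601.0, 605.0 and 609.0 at 4+. Include higher n if the scans warrant it.

4. Integrate each form where it elutes, which is usually earlier for sulfoxides. A cut inside the disulfide loop adds 18 Da and can be mistaken for oxidation. Reduce any doubtful sample: cut peptide splits, while oxidized peptide stays full length.

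5. Using both charge states throughout, calculate R = (unmodified area + all oxidized areas)/internal standard area. Report 100 × R(t)/R(0) as percent uncleaved, with the oxidized fraction alongside.

6. If the sum drifts as oxidation increases, calibrate with deliberately oxidized peptide and divide each area by its relative response.

A steady sum without fragments supports resistance, provided the known substrate was cut. If the sum drops and fragments grow, fit a decay. A drop without fragments calls for checking adsorption or other modifications. Test bioactivity separately, because surviving peptide may be less potent once oxidized.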